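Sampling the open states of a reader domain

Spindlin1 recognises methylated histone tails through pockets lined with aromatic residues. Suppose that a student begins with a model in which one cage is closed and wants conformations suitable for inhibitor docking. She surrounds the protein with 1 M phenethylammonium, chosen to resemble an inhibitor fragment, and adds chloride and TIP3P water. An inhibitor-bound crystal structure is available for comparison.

Charge alone cannot be relied upon to disperse this probe. Molar salt screens repulsion within a few ångströms, and aromatic cations may stack, leaving fewer to open the cage.

She should first run a pilot and examine cluster sizes and the ring-centre pair distribution. If stable stacks accompany a prominent peak at 3.5–6 Å, each ring needs an uncharged central dummy atom. Dummy pairs follow

U(r) = ε[(Rmin/r)^12 − 2(Rmin/r)^6],

with Rmin = 12 Å (Rmin/2 = 6 Å in Amber) and ε = 0.0001 kcal/mol. All other Lennard-Jones pairings involving the dummy must be zeroed, or it will repel protein and water too.

These starting values rest on limited experience with isoindoline and can prevent probes from sharing a pocket. They are working when the stacking peak is gone and the distribution levels out near unity.

She can then run ten 20 ns replicas, discarding 10 ns from the start of each, and repeat with a neutral probe. Open states should be sought among minor side-chain clusters and tested by redocking the inhibitor to within 2 Å.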